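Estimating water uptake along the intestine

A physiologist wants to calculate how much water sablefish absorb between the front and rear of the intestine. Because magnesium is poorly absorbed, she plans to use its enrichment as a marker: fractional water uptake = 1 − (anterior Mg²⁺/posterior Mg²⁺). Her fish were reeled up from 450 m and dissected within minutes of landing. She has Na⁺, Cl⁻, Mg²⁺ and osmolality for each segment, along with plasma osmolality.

The calculation needs resting concentrations, which these samples may not provide. Towing a fish upward for even a few minutes probably forces seawater into its intestine, whether or not it has a swim bladder. Anterior Mg²⁺ is diluted while Na⁺, Cl⁻ and osmolality rise. The formula then counts dilution at the front as absorption farther back.

Obtain the inputs from recovered fish, provided they survive ascent. Put most of a new catch directly into aerated seawater at bottom temperature, and dissect the rest as a capture-affected comparison. The minimum recovery time is unknown, so sample at intervals from about nine days to several weeks and look for a plateau. Withhold food and handling for at least the last four days. Draw blood, euthanise, drain each segment separately and remove solids, treating both groups alike.

Before calculating uptake, confirm that gut and plasma osmolalities nearly match. An anterior excess of around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, suggests intrusion. Surface holding cannot exclude a real pressure effect. If only deck samples exist, report post-capture concentrations and leave resting uptake unestimated.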